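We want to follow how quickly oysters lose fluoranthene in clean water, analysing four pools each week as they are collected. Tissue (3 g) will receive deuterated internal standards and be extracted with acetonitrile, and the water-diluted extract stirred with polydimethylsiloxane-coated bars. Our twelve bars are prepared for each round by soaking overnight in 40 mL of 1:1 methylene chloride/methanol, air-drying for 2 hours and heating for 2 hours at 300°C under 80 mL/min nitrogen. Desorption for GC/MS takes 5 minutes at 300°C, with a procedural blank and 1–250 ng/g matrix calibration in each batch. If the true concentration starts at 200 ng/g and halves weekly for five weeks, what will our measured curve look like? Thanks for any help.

The true series is 200, 100, 50, 25, 12.5 and 6.25 ng/g, all within the calibration range. Distorting its shape would require either an added background or a recovery error that changes over time.

Stir bar extraction was developed for water, where little competes with the coating for a hydrophobic analyte. Oyster extract contains lipid and acetonitrile, both of which can reduce uptake, and lipid content may drift during depuration. However, acetonitrile leaves much of the fat behind, and dilution with water restores strong partitioning of fluoranthene into the coating. The deuterated standard experiences nearly the same losses, while matrix calibration in each batch handles weekly changes in response. Even halving absolute recovery should barely change the ratio.

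Reusing the bars also assumes that they can be emptied. A bar retaining 1% from a 200 ng/g sample could add roughly 2 ng/g, inflating the final point by about a third. Keeping that error below 5% requires carryover under roughly 0.15%. Fluoranthene dissolves reversibly in polydimethylsiloxane, and the analytical desorption already removes most of it. The bars then receive an overnight soak in a large excess of swelling solvent, which also removes lipid, followed by a purge at the desorption temperature for 24 times as long as the analytical run. Anything redistributed in the shared bath faces that same purge, and anything surviving it would hardly emerge in the next five minutes at 300°C. Carryover should be negligible, and a procedural blank on a reused bar would reveal it.

The measured curve should therefore follow the true one, falling from about 200 to about 6 ng/g at week five, with ordinary scatter between pools. On a natural logarithmic scale it should be straight, with a slope near −0.69 per week, a half-life of about seven days and no artificial plateau.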